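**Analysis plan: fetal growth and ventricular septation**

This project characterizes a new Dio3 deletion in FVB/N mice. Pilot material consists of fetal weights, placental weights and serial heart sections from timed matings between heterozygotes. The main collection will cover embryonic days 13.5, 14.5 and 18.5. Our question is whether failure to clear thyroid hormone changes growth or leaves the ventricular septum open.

These data come from fetuses that share a heterozygous mother and develop among mutant neighbors. Since Dio3 acts in the uterus and placenta, even wild types may be delayed or malformed, and anything affecting the entire litter disappears from sibling comparisons. The first three steps address this and matter most.

1. We will run wild-type × wild-type matings at the same time as intercrosses for all three ages. Breeders will come from one colony and be matched for age and parity.

2. We will retain four separate groups: intercross nulls, intercross heterozygotes, intercross wild types and wild types of wild-type parentage. Dio3 is imprinted, so heterozygotes will be labeled as a mixture of maternal and paternal transmission.

3. We will report three contrasts with confidence intervals:
   - The genotype effect is null minus intercross wild type.
   - The shared effect is intercross wild type minus wild type of wild-type parentage.
   - The total effect is their sum.

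4. Because effects can reverse during gestation, we will fit each age separately as `outcome ~ cross + genotype + sex + litter size + (1 | litter)`. The dam is the replicate between crosses, so pilot between-litter variance will determine litter numbers.

5. An observer blind to cross and genotype will score all hearts. We will plot defects against fetal weight and check for persistence on day 18.5, since an early opening may reflect delay.

6. Where the two wild-type groups agree within a narrow interval, littermates will suffice for that outcome. Where they differ, we will review mating times and litter sizes and present both baselines.

7. We will trace any shared effect through reciprocal heterozygote × wild-type crosses, which also resolve parental origin, or through embryo transfer.

Support for this design comes from one gene on another background, so the shared effect must be measured in FVB/N. The two initial crosses cannot separate maternal, paternal and littermate contributions, and altered hormone exposure of wild types remains hypothetical.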